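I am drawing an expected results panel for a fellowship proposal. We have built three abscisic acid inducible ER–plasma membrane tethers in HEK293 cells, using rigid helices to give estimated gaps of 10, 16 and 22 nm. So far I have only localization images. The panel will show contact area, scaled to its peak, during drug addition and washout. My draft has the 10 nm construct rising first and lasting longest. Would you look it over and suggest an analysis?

Reverse the order. Draw the 22 nm curve rising first, falling last and ending highest, with 16 nm in between. Scaling to the peak will not remove those differences. If you add cartoons, show larger islands for the longer tether, with roughly unchanged contact numbers.

Your draft is what effective concentration would suggest, but that argument mispredicts whole contacts. Extra reach may engage more tethers over a broader footprint, although this explanation is unproven.

Give washout an axis spanning hours, since even a short tether can take about an hour to recover halfway. Label the curves as schematic, because you must measure their separation yourself.

Propose matching dose and expression, then segmenting the plasma membrane partner to obtain area fraction. Fit addition with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and washout with A(t) = P + (A_peak − P)exp(−k_off·t), allowing plateau P to differ from baseline A₀. Compare half-times, ln2/k, and residual fractions, (P − A₀)/(A_peak − A₀). Describe any residual as incomplete recovery within the recording.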